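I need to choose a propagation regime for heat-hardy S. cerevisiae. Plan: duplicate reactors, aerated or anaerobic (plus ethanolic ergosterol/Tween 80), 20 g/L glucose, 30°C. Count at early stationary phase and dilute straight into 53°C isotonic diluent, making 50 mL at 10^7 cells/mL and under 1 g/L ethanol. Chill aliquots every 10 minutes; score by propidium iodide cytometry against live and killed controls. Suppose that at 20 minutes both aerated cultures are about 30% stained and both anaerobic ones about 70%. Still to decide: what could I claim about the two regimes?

Propidium iodide enters cells whose plasma membranes have become permeable, so the comparison is between about 70% of aerated cells and 30% of anaerobic cells remaining intact after the same challenge. The question is whether anything other than the condition of the cells could produce that gap.

Ethanol carryover is one candidate, because the anaerobic broth contains fermentation ethanol plus the supplement's solvent, and ethanol sensitises membranes to heat. Substantial sensitisation, however, generally takes concentrations of roughly tens of grams per litre. The assay contains under 1 g/L, or about 0.13% by volume, which is far too little to explain forty percentage points. Any effect of ethanol experienced during growth belongs to the propagation regime being tested.

Lipid starvation could also make anaerobic cells fragile, since yeast needs oxygen to make sterols and unsaturated fatty acids. Ergosterol and Tween 80 supply both. Membrane composition, trehalose reserves and stress responses may still differ, especially as only aerated cells can go on to respire ethanol, but these are real consequences of the regimes.

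Finally, excluding the dye does not guarantee that a cell can divide. Heat can destroy reproductive capacity before the membrane leaks, so the unstained fractions may overstate survival. Reversing the ranking would require intact anaerobic cells to recover more than twice as often as intact aerated cells, and nothing here suggests that.

The supported claim is that, in this medium and at early stationary phase, aerated propagation gives cells that better withstand 53°C than supplemented anaerobic propagation, with about 30% versus 70% membrane-compromised at 20 minutes. Aeration is the sensible choice, and the other time points will show how long its advantage lasts. The result does not identify the mechanism, and quoting a percentage able to regrow would require plating the heated samples.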